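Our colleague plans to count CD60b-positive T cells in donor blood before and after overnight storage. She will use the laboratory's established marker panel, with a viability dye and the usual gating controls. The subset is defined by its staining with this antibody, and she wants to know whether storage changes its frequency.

Antibody staining shows binding without identifying the molecule bound. CD60b antibodies detect proteins on pre-B leukemia blots, and related antibodies bind T cell glycoproteins, which matters when staining is offered as proof of 9-O-acetyl-GD3. Her antibody, however, serves only as an established marker for counting a population. The count is the same whether a lipid or a protein carries the epitope, so lipid extracts and blots would not alter her answer. She should proceed as planned and report the percentage of CD60b-positive T cells at each time.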